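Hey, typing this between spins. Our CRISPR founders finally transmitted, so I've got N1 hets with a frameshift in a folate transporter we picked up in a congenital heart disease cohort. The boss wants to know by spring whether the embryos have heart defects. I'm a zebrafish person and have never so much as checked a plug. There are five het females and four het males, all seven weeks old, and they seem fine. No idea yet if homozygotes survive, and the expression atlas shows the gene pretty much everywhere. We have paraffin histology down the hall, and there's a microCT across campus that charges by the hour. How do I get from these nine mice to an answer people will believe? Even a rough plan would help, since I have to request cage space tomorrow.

Intercross your hets and examine hearts at E15.5, when ventricular septation should be complete. Five females won't be enough, so expand first and request about 20 cages. Put each male with two purchased wild-type females of the same strain now. Their het daughters will be ready in about eleven weeks. Keep some wild-type offspring too.

Meanwhile, use your five females for a pilot, borrowing those males. Pair in the evening and check plugs early, counting that noon as E0.5. Have a technician teach you, and weigh the females: gaining about 2 g by E10.5 usually means pregnancy.

Collect two or three litters at E15.5, weigh and genotype every embryo and count resorptions. If nulls are missing, collect the rest at E9.5 to E10.5. Death before the heart can be assessed would call for maternal folate supplementation or, later, a conditional allele.

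For the main study, ten to twelve litters should give roughly 15 to 20 nulls if they survive. Run age-matched wild-type × wild-type matings alongside as a separate control group. Het mothers might supply less folate to the whole litter, which littermate comparisons would miss.

Fix in 4% paraformaldehyde, cut serial transverse paraffin sections through the chest, and have someone who knows mouse hearts score all groups blind. An open septum in a small embryo may just be delay, so check for persistence at E18.5. Save iodine-stained microCT for complex outflow defects. Confirm loss of the protein, and keep different founder alleles separate.

Record your chow's folate content, because rich diets can mask a phenotype. If hearts look normal, try a defined low-folate diet before calling it negative.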